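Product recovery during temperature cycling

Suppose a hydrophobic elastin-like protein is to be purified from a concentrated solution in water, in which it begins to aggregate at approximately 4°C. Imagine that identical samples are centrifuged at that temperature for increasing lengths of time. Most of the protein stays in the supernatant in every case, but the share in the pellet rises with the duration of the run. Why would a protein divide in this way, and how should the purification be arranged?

The protein can divide between the fractions because its transition occupies a temperature range. Reaching the lower end does not make all of it insoluble. In concentrated solutions the range begins at lower temperatures, even while the liquid looks clear.

The dependence on time is less well understood. Early aggregates may settle progressively, or the rise may stem chiefly from the centrifuge warming the sample. The behavior is known in a hydrophobic, His-tagged ELP from inclusion bodies above 10 mg/ml, where a half-hour spin can lose about a third and a very brief one can lose half as much. Other proteins and centrifuges need their own check.

A short, properly chilled spin addresses either explanation. Start with 2 minutes at 4°C and 17,000 g in a pre-cooled rotor, alongside an aliquot spun for the customary time. Measure both temperatures, and improve cooling if they rose. Retain the pellets until a gel of volume-matched fractions shows where the product and contaminants went. Then select the shortest run that delivers the purity required.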